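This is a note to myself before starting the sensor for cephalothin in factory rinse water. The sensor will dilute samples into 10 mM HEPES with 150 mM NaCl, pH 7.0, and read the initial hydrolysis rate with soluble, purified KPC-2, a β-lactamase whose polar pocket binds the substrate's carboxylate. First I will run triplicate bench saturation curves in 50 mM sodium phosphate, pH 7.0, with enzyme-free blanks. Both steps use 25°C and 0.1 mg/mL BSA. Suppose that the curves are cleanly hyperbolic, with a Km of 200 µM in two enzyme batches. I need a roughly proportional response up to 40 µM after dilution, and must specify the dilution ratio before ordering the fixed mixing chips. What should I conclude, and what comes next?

Taken at face value, a Km of 200 µM puts the rate at 40 µM about 17% below the line extrapolated from low concentrations, which is acceptable for a roughly proportional response. That calculation assumes that the Km measured in phosphate also holds in the sensor buffer.

Temperature, pH and BSA are matched, so none of them threatens the transfer. The blanks account for spontaneous hydrolysis, and agreement between batches makes a faulty preparation unlikely. Ionic strength differs only moderately, at about 0.11 M on the bench and 0.15 M in the sensor, which alone would probably have a small effect.

The identity of the anion is more troubling. A polar pocket that binds a carboxylate could also bind phosphate, which is present at 250 times the measured Km. A competing buffer ion leaves the curve perfectly hyperbolic and simply multiplies the apparent Km by one plus its concentration divided by its inhibition constant. Both batches would show the same shift, so clean, reproducible curves cannot exclude it.

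For illustration, a weak inhibition constant of 12.5 mM would inflate Km fivefold. Without competition, Km would then be 40 µM, and the top of the intended range would read 50% below proportionality. Chips ordered on the bench value would dilute the samples about five times too little.

Chloride or the HEPES sulfonate might occupy the same pocket and offset some of this difference. However, HEPES is more dilute, chloride offers fewer hydrogen-bonding contacts, and there is no reason for the effects to balance. Phosphate competition is an inference rather than an established fact here, but it is plausible enough to matter for an irreversible purchase. A lower Km in the sensor seems more likely than a higher one.

The 200 µM figure therefore applies only to phosphate buffer. The next step is to repeat the saturation curve in the exact HEPES, NaCl and BSA mixture, including points well below 40 µM. The chips should then be ordered with a ratio that brings the strongest expected sample to about one fifth of that Km.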